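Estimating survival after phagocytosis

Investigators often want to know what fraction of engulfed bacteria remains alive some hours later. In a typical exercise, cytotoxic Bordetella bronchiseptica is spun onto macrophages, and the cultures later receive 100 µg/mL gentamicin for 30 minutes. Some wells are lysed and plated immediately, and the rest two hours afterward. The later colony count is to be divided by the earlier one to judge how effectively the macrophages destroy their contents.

This ratio requires a purely intracellular baseline. Since that baseline can be just 0.01% of input, external survivors may swell it, and their later loss mimics macrophage killing. Clearing them within 30 minutes can take roughly 1 mg/mL, tenfold the enteric standard. Treat this lightly documented value as a starting point: expose complete cell-free inocula to graded doses, wash, plate everything, and select the lowest that reproducibly gives no growth. Infect without spinning, since damaged macrophages admit gentamicin, which also mimics killing. Calculate survival only from cultures that remain intact.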